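How much does a band's position really tell me? I have been reading about leaf immunoblots, where omitting reductant can raise background near 50 kDa, probably on the abundant protein Rubisco. Nobody knows the mechanism. A 40 kDa target linked to a small partner would run there too, so the background gets taken for a complex.

What I take from this is that a location cannot choose between candidates that would both be found there.

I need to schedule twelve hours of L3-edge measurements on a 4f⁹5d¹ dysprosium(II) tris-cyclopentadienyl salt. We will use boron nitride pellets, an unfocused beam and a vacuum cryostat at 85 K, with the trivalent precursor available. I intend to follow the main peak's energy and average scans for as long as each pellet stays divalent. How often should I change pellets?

The timetable assumes that peak energy can tell me when a pellet has turned. But it is as ambiguous as apparent mass on that blot, with my two oxidation states in place of complex and background. Here the reason is known: a diffuse 5d electron barely affects the 2p core, and moves the peak by an electronvolt at most. I might reject a fresh pellet as oxidized, or keep averaging a deteriorating one because its peak looks steady.

Fortunately the edge shapes differ. The precursor's second derivative has an extra minimum 2–3 eV below the peak, and the divalent complex's does not. I will give the first slots to the precursor and a 1:1 mixture, recording a foil throughout, and confirm that the mixture's weakened minimum is visible at my working noise. Then I will compare early and late sample scans with the same grid and smoothing. When that minimum starts growing in, I change pellets and exclude the affected scans.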